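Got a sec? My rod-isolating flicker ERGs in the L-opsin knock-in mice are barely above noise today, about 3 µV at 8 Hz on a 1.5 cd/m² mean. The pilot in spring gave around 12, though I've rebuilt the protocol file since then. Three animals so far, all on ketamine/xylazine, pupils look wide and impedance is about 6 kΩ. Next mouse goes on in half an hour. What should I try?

My best bet is the rebuilt protocol file. Load the spring version if you have it, or compare against the settings saved with a pilot recording. Check each LED's mean, modulation depth and phase, since a wrong sign or swapped channel can wipe out most of the rod contrast. Then check the calibration file, luminance units and any neutral density filter, because extra light suppresses rods. Also confirm the gain, a high-pass cutoff of 1 Hz or below, sweeps locked to the stimulus, and the same amplitude measure (peak to peak is twice the Fourier amplitude for a sine wave).

If you have a photometer handy, confirm that the bowl really gives 1.5 cd/m².

Keep the next mouse dark adapted and at 37 °C, and start with a dim flash from the manufacturer's protocol. A normal b-wave points to the flicker settings, so run the old and new versions back to back after a few minutes on the background. A small b-wave points to the preparation or rig, so look for light leaks, interrupted dark adaptation, a cold mouse or a misplaced reference.

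If it's still unexplained, record 8 Hz at a tenth of the luminance, where a larger response suggests too much rod adaptation. Going brighter can give an inverted cone-like response in these mice, though not in every lab, so check its phase against an L-opsin recording before counting it as recovered rod signal. Hold the remaining mice until the signal is back.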